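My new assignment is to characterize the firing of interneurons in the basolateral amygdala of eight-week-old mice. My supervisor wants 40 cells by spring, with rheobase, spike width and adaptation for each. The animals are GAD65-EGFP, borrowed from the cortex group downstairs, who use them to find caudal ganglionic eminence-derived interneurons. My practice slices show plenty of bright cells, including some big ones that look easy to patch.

Those big cells make me wary. The line's good record downstairs does not transfer to the amygdala, where something like a third of green cells are probably principal neurons. If I simply patch 40, my averages will blend two classes.

That proportion is only a rough guide from sparse immunostaining. I will start by staining a few animals for CaMKII plus interneuron markers, taking p as the CaMKII-positive share of green cells. I then need at least 40/(1 − p) recordings, so I am pencilling in 60, plus spares for failed fills.

Could I just skip large cells with broad spikes? No, because I would lose CCK basket cells too. Biocytin has to go in every pipette. I will accept a cell as an interneuron when it has few spines and VGAT-positive boutons, and call it principal when it has spine-covered, pyramidal-like dendrites and CaMKII. Anything else stays unresolved.

I will present all three groups and see whether adding the unresolved cells changes the story. If I find hardly any principal neurons, I should question my targeting and scoring.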